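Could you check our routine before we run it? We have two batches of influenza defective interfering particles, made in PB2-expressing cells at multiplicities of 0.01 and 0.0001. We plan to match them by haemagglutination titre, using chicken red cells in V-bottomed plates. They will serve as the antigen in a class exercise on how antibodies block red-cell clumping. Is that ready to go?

Matching by titre makes me ask whether an easy reading is standing in for a more demanding function. That flatters a product whenever something further can fail, as when polymer microchannels look perfect off the mould and then lose depth during sealing.

With these particles, the further requirement is usually the interfering segment. Cells that provide PB2 make it dispensable, so very low multiplicity can leave titres normal and suppression over tenfold weaker, probably as particles without it multiply.

Your class, however, needs only clumping, which depends on surface haemagglutinin and is exactly what you measure. Go ahead, diluting each batch to the usual four haemagglutinating units per 25 µl.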